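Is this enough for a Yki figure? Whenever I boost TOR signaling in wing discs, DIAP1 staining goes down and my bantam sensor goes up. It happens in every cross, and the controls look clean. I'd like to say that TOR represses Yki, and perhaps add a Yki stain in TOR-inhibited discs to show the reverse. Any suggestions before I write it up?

**Best answer:** You need transcriptional readouts first. High TOR can suppress both of those anti-apoptotic products while Yki remains apparently fully active, so repeating their agreement won't identify the cause. Your reverse experiment would also mislead: pouch Yki turns more nuclear and less phosphorylated, but binds and transcribes less.

Run fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 reporter, with yki RNAi proving that they can drop. Settle disagreements by enhancer ChIP. Claim repression only if the reporters fall. Support for Yki independence is still slim, so check it in your genotypes.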